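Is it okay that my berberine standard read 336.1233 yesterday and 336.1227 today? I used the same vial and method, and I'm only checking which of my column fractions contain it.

Yes, that's fine. The berberine cation has a calculated m/z of 336.1230, so your readings sit about 1 ppm either side of it, which is normal daily variation for a high-resolution instrument.

Extract 336.1230 with a 5 ppm window and look for a peak at the same retention time as your standard. Berberine tends to carry over, so inject a blank after the standard or a strong fraction before trusting a weak positive.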